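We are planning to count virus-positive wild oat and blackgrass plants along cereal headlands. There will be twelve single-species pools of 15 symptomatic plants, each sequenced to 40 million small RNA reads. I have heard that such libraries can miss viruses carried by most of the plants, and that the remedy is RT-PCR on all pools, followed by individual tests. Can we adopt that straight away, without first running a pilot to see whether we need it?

Yes. In pooled grass weeds, deep small RNA sequencing can miss upwards of half the detections made by RT-PCR, and a mostly positive pool can produce no contigs for the virus. Screening all pools finds more, and testing individuals gives the count. The leading explanation is a meagre yield of viral small RNAs from some infected plants, though whether that would reflect slack silencing or simply little virus is unsettled.

1. Extract all 180 plants separately, reserve tissue from each, and build the pools from aliquots.
2. Compile candidates across the twelve libraries. One reasonable rule asks for two of three signs: a contig, more than 200 reads per million, and more than 60% genome coverage. Reads per million equals mapped reads, duplicates included and one mismatch allowed, divided by all sequenced reads, times one million. The rule is only a convention, so carry forward viruses with a single sign as well.
3. Assay all twelve pools for every candidate by RT-PCR. This matters most. Do not skip an empty wild oat pool because another gave a superb signal: pools of one species with similar positive shares can be a thousandfold apart in reads.
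4. Run a positive control and an extraction blank, and sequence the products, since host sequence can produce the expected band.
5. Return to the reserved tissue for any surprising positive. Regard a band you cannot reproduce as possible contamination. An insect-associated virus might come from residue on the leaf, and detection alone does not demonstrate replication in the grass.
6. Test all 15 plants in each RT-PCR-positive pool. Report positives divided by 15, with a binomial interval. Because you are selecting for symptoms, this is not headland prevalence.

Describe pools negative in both assays as "not detected by either method". Skip the pilot and write the full screen into your protocol now.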